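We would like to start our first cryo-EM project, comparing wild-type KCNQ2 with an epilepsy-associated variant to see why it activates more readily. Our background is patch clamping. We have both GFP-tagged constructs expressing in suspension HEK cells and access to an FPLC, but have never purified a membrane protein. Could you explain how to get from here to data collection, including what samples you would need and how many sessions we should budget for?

Get wild type working first, ideally alongside a membrane protein lab, and allow six to twelve months. Published KCNQ2 structures give you a protocol to follow, typically using a truncated channel with calmodulin. Patch any trimmed construct to confirm that the variant's phenotype survives.

Start with fluorescence size exclusion chromatography on small detergent lysates, reading fractions in a plate reader if necessary. Look for a symmetric tetramer peak. Then grow 2 to 4 liters with coexpressed calmodulin, extract in 1% LMNG with 0.1% CHS, capture on GFP nanobody resin, cleave the tag and run a Superose 6 column in 0.02% GDN. Keep everything cold, check by gel and negative stain, and freeze grids that day. Aim for 30 to 50 µL at 3 to 5 mg/mL, using 3 µL per grid.

You need matched wild-type and variant samples, ideally each with and without PIP2, which opening requires. Budget four to six screening sessions and one or two collection days per sample, at 5,000 to 10,000 movies each. Try nanodiscs if detergent leaves the pore closed. Detergent may bias gating in either direction, so check that the two channels rank the same way on grids as in your recordings, without expecting particle fractions to equal open probabilities.

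The main catch is that grids are at 0 mV, where both channels' voltage sensors will probably be activated. A variant that destabilizes the resting state could therefore look like wild type, so check your activation curves and the residue's position before committing.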